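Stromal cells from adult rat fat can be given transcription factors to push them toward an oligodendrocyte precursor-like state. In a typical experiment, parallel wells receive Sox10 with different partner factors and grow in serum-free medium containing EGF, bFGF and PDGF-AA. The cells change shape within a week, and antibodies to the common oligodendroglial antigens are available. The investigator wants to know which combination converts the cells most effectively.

Rank combinations by myelin-associated glycoprotein (MAG) together with morphology. O4 is the customary choice, but Sox10 alone induces O4 and proliferation in flat cells that have not fully converted, so it flatters incomplete cocktails. MBP, MOG, CNPase and O1 are already detectable in untreated cells. MAG is absent from the starting cells and, although normally a late marker, appears early in this system.

The first converted cells emerge at three to four weeks, so maintain transgene expression and fix plates at about four and six weeks. Include vector-only and Sox10-only wells, and reject any ranking marker widespread in either. Stain MAG and nuclei, set the threshold on vector-only wells, and image whole wells because colonies are sparse.

A converted cell is MAG-positive with a small soma and branched processes. Calculate 100 × converted cells / intact nuclei and compare with Sox10 alone. Report colony counts and the Sox10-positive fraction too, since selective growth affects percentages.

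The evidence comes from one laboratory. Staining sibling control wells for O4 will show how much it overcounts in your hands.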